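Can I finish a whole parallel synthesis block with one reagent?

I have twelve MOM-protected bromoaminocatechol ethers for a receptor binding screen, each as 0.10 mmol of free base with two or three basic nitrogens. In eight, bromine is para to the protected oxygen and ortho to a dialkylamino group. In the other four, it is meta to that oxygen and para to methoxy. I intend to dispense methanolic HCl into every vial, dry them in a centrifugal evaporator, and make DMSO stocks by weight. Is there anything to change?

The eight compounds with bromine para to the future hydroxyl and next to the amino group are the ones to worry about. Both donors favor protonation of the carbon holding bromine. In HCl, such a ring can lose its bromine or end up with chlorine in its place, and evaporation would send both impurities straight into your screen.

Give those vials HBr instead. The suggested equilibrium is ArBr + HX ⇌ ArH + BrX. With chloride it produces a chlorinating mixture, but with bromide it produces Br₂, which can rebuild the compound you want. That makes the counterion more important than the block's temperature or timer.

1. Dissolve each sample in 1.0 mL of dry methanol. Flush any HCl from the dispensing lines, and leave out electron-rich scavengers, which could trap bromine for good.
2. Chill the vials to −60 °C in a hood.
3. Slowly dose 30 µL of acetyl bromide, about 4 equivalents, into each. It releases heat as it reacts with methanol to make HBr.
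4. Stir for 30 minutes cold, then roughly 12 hours at room temperature, and check that the MOM ether is gone.
5. Strip the volatiles in an acid-compatible vacuum evaporator. The residues are your hydrobromides and need no extraction.
6. Run LC-MS on every vial. Counting down from the product's ⁷⁹Br ion, look 44 units lower for a 3:1 chlorine pair and 78 lower for a halogen-free ion. Aromatic NMR splitting will not distinguish chloride from bromide.
7. Get a halide analysis before making stocks, because the aniline nitrogen may also carry HBr.

Your other four have an arrangement that can tolerate HCl, but a clean result with them does not clear the eight. There is little precedent here and the mechanism is only proposed, so pilot one vial of each type before committing the block.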